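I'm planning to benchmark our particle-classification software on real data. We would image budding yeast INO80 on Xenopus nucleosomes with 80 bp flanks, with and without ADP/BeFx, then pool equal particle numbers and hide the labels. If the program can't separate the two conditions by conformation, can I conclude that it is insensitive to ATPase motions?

Your test assumes that an enzyme will change shape while holding a substrate from another species. Such a substitute can suppress the change, probably by favouring the enzyme's ground state, and then a positive control contains little to detect.

Yeast INO80 on frog histones is such a case, since its structures look alike with and without the analog. You could reject a good program for reporting that correctly.

The histones determine whether this benchmark has a signal, so match them to the enzyme. Use yeast H2A, H2B and H3, with Xenopus H4 as a validated substitute. On that substrate the analog closes the ATPase lobes, increases DNA unwrapping and weakens Arp8 module density. Retain good particles lacking that density, confirm the difference with established software, and then score your program on whether its classes are enriched for the right conditions.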